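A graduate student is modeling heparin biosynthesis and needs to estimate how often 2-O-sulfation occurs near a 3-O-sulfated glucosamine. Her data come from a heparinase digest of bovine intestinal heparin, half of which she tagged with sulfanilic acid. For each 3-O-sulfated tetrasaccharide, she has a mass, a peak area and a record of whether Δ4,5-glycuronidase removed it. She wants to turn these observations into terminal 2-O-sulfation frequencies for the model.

Bovine intestinal heparin is low in 6-O-sulfate, and glycuronidase prefers that group on the neighboring glucosamine. This probably explains part of its frequent failure on 3-O-sulfated tetrasaccharides with a free terminal 2-OH.

Heparinase creates unsaturated ends that retain their original 2-substituent. Let f be the sulfated fraction, all of which resists, and let q be the fraction of the remainder that also resists. The surviving fraction is then R = f + q(1 − f). Since q is poorly established and may exceed one half, R cannot determine f.

We therefore need a reaction that requires the sulfate itself. Dilute 100 µL of tagged digest three- to fivefold in 5 mM sodium phosphate, pH 7.0, and incubate with 20 milliunits of Δ4,5 2-O-sulfatase alone for 24 hours at room temperature. Relative to an untreated aliquot, sulfated ends lose 79.96 Da, so adduct-corrected m/z falls by 79.96/z. In-source sulfate loss happens after separation, so require a retention change too.

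The sulfate also adjoins the absorbing double bond, shifting the maximum near 232 nm about 2 nm shorter. Check untagged compounds against known examples of both types, calculate f from assignments on which both tests agree, and carry the rest as uncertainty.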